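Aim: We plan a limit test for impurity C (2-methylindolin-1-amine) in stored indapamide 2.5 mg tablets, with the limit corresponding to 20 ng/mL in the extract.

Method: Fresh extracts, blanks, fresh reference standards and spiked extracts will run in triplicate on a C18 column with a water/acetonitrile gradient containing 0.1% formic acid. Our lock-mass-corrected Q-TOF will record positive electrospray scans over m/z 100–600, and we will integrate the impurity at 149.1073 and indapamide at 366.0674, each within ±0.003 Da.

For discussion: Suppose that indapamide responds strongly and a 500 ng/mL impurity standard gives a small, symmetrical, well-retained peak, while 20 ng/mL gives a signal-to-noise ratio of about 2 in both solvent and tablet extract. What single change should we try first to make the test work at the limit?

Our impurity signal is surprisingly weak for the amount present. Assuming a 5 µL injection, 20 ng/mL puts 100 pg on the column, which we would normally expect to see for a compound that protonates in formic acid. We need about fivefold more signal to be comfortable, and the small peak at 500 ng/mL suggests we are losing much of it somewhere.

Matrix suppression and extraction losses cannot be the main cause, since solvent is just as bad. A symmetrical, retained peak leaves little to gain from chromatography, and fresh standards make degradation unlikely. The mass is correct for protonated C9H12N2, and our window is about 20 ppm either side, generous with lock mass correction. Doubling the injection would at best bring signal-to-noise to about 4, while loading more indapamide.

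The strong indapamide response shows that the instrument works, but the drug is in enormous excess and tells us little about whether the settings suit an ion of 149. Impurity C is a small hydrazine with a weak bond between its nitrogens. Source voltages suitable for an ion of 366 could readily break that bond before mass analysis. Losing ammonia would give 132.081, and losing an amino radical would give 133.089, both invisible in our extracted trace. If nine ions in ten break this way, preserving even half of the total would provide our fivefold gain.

Before counting on that, we should ask whether the molecule could change mass in another way. A positive electrospray tip is an oxidizing electrode, and this is an electron-rich hydrazine on a ring only two hydrogens short of an indole. Even a fresh standard could be oxidized as it sprays. Losing two hydrogens would move the signal to 147.0917, which our window excludes, and a lower cone voltage would not reverse that chemistry.

Our full scans let us test this risk without another injection. We should extract 147.0917 within ±0.003 Da from the 500 ng/mL run and see whether it follows the small peak and exceeds both 149.1073 and the fragments. If it does, our single change is to integrate that ion, reprocessing the blanks and 20 ng/mL runs to measure the gain at the limit.

Identification in tablets must then rest on matching the standard's retention time, because any aminoindole formed during storage would give exactly the same mass.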